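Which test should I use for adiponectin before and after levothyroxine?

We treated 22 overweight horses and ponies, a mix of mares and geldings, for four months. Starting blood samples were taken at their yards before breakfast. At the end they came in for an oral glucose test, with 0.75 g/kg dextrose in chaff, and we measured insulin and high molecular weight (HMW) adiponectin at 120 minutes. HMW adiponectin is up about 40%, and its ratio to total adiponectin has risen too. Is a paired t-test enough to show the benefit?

Best answer: No paired test on those two columns can show it, because you changed the feeding conditions as well as giving the drug. A dextrose meal alone tends to increase HMW adiponectin by something like 20–50% at two hours. Total adiponectin stays fairly level, so the ratio goes up too. You could see your whole pattern with an ineffective treatment.

Here is how I would proceed.

1. Check every sample's collection time against the last feed.
2. Get a resting end-of-treatment value, which matters more than anything else. If you drew baseline insulin before the dextrose, ask the laboratory for the leftover plasma and measure both adiponectin forms in it. Otherwise, rebleed at rest while the animals are still being treated.
3. Run your paired comparison on resting values only, including for the ratio. Without controls, you will still need caution in crediting the drug.
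4. Wherever you have both tubes from test day, calculate the 120-minute value minus the pre-meal value. Put these differences through a Wilcoxon signed-rank test and compare their magnitude with your claimed gain.
5. If resting values are unobtainable, say in the report that the effects of treatment and sampling are inseparable.

Please don't divide the final results by a correction factor. Roughly one animal in three may not rise at all, and mares and ponies tend to rise more than geldings and larger horses. Adding glucose or insulin as a covariate probably won't rescue things, as neither seems to predict the increase.

Next time, take away hay and concentrates for at least three hours at every visit. Collect adiponectin, baseline insulin and glucose right before offering the bucket, then collect insulin and glucose two hours later. It costs you two needle sticks or a catheter.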